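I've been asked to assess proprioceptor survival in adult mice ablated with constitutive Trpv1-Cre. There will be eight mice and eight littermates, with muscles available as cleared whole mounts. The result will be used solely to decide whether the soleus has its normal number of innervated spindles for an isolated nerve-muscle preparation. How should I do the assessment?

Double-counting spindles across sections would be the usual worry, but whole mounts avoid it.

What makes me pause is ablation defined by one gene, which can take unintended cells that once expressed it. Trpv1-Cre does mark embryonic proprioceptors that serve back muscles and contact the median motor column. To claim general sparing, I would need thoracic ganglia, back muscle and that column.

But that loss misleads only when a limb stands in for the whole animal. Here the soleus stands for itself. Back proprioceptors may well be gone, and my count would still answer the question.

I'll stain soleus for VGLUT1 and neurofilament, count all its innervated spindles, and compare absolute numbers with littermates, reporting the result for that muscle.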